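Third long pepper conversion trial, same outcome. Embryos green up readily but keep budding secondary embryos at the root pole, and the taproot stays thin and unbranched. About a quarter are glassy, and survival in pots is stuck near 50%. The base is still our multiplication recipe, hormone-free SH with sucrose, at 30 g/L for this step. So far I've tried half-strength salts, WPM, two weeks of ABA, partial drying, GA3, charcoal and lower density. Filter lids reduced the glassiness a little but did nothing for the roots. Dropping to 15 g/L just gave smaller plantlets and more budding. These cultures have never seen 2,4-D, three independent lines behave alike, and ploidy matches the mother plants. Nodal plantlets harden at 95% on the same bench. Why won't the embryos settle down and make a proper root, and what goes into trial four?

My best bet is the sugar, since every trial has kept the sucrose from your multiplication medium. In black pepper, embryos on sucrose keep budding and make glassier plantlets with weak taproots that harden poorly. Replacing it with 30 g/L glucose curbs the budding and gives thick, branched roots and much better survival. The reason is uncertain and long pepper may differ, so compare them directly. Three similar lines, normal ploidy and good nodal survival make genetics and the hardening bench unlikely.

I would address these causes, in order:

1. Sucrose is the wrong sugar for conversion. Replace all of it with 30 g/L glucose in hormone-free SH. Keep sucrose for multiplication.
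2. The embryos never finish maturing. Give three to four weeks at 60 g/L sucrose to encourage reserve storage, then germinate at 30 g/L, since staying high can inhibit growth.
3. The root pole is too wet. Liquid can work well with glucose, but if glassiness persists, use 8 to 10 g/L agar under filter lids, with roots on the surface of a slope.
4. Tissue at the root pole keeps proliferating. Separate embryos early and remove buds and suspensor remnants without nicking the radicle.

For trial four, compare 30 g/L glucose with 30 and 60 g/L sucrose, each in your current setup and on firm agar slopes. Add 30 g/L sucrose plus 16 g/L mannitol on slopes, which roughly matches the osmotic strength of both the glucose and 60 g/L sucrose. Use six vessels of five embryos per treatment, two vessels per line, starting with opaque embryos that have not yet greened. Renew any liquid after 15 days. After four weeks, move everything to 30 g/L of the same sugar on the same supports.

Four weeks later, or sooner if plantlets are ready, score budding, glassiness, root diameter and laterals, then follow survival in pots. Choose by established plants per starting embryo. Improvement only with glucose points to sugar type, with high sucrose on both supports to maturation, and on all slopes to aeration. If mannitol works equally well, the benefit is mainly osmotic.

Meanwhile, move twenty existing plantlets into sterile vermiculite moistened with half-strength medium. New laterals within three weeks would show that the roots can respond to better conditions.

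If nothing helps, cut the shoots above the budding zone and root them as you do your nodal cuttings, which already harden well.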